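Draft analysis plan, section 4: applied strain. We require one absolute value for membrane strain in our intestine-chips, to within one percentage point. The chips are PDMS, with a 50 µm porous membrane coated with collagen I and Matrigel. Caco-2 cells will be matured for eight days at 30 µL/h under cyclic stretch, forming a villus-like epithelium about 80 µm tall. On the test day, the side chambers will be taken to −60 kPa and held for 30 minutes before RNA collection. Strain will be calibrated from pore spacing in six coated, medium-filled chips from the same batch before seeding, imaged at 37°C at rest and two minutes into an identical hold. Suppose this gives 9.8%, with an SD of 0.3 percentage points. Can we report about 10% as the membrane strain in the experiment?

Your calibration is precise enough: six chips with an SD of 0.3 give a 95% confidence interval of about 9.5–10.1%. What matters is whether anything between calibration and the experiment could shift the strain by roughly a tenth of its value.

The epithelium is the obvious candidate, since it is thicker than the membrane. But resistance to stretch depends on modulus times thickness. Taking typical values of 1 MPa for porous PDMS and 1–5 kPa for the cells, the membrane contributes 50 N/m and the epithelium 0.08–0.4 N/m, which is under 1%. The cells also pull on their support, but an assumed 1 kPa of contractile stress gives only 0.08 N/m, against about 5 N/m in the stretched membrane. Collagen and Matrigel are soft and already present in your calibration.

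The medium does more than feed the cells, since it exerts pressure and supplies hydrophobic molecules that PDMS absorbs. At 30 µL/h in typical chip channels, though, the flow pressure is tiny beside 60 kPa, and ordinary medium does not appreciably swell PDMS. The vacuum also draws gas through the walls, but a regulated source maintains the pressure despite that.

That leaves time. You image at two minutes and hold for thirty, but cured PDMS at 37°C is far above its glass transition and creeps little over that interval. Eight days of cycling could soften it slightly, and continued curing could stiffen it slightly, but at these modest strains I would expect neither to approach your tolerance. Batch, temperature, wetting and pressure are all matched.

Yes, report about 10% membrane strain, giving the calibration as 9.8% with an SD of 0.3 percentage points in six coated, unseeded chips. I am fairly confident that this meets your one-point requirement without further measurements.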